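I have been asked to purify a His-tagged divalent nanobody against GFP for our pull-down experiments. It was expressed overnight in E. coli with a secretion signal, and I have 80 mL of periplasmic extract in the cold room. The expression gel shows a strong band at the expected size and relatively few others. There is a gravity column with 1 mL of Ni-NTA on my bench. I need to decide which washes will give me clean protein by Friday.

Do I need anything beyond an imidazole wash? I might if this were secreted by Pichia pastoris, especially after methanol induction. Those proteins can carry a tightly bound yellow pigment that survives imidazole and high salt, even when the gel looks clean. The remedy there is to wash the bound protein with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 without detergent.

My nanobody came from the E. coli periplasm, though. It has never been in a Pichia culture, so there is no source of that pigment. Adding LDAO would cost time and leave me wondering about residual detergent in the pull-downs. The ordinary purification is the right one.

1. I will dialyze the extract against PBS to remove extraction additives, particularly any EDTA, which would strip nickel from the resin. Then I will spin out any debris.
2. I will equilibrate the column in 20 mM Tris, 150 mM NaCl, pH 8.0.
3. I will load the extract slowly and save the flow-through in case binding is poor.
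4. I will wash with 20 mL of the same buffer containing 20 mM imidazole to remove weakly bound host proteins.
5. I will elute with the buffer containing 300 mM imidazole, collecting 1 mL fractions and reading them at 280 nm against elution buffer.
6. I will run the load, flow-through, wash and fractions on SDS-PAGE, then pool the cleanest fractions.
7. I will dialyze the pool into PBS, measure its concentration and confirm that it binds GFP.

If the gel shows troublesome extra bands, I can follow with size exclusion. Otherwise the protein is ready to hand over. I will start the dialysis tonight and run the column in the morning.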